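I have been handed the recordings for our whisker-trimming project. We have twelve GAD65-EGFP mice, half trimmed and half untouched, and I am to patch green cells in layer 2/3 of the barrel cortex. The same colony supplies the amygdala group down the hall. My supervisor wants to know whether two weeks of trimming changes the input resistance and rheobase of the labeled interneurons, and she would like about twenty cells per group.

Can I take green to mean interneuron? In the basolateral amygdala I could not, because roughly a third of this line's fluorescent cells there appear to be principal neurons. That job would need CaMKII staining and a fill to identify each recorded cell. My slices, however, come from neocortex, where the line is known to label interneurons, mainly those from the caudal ganglionic eminence. I will select cells by fluorescence as usual, record twenty per group, and compare input resistance and rheobase while accounting for which mouse supplied each cell.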